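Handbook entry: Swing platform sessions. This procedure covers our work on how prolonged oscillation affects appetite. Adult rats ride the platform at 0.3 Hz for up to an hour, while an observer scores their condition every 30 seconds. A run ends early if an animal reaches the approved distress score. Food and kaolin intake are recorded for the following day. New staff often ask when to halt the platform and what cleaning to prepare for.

1. Keep the approved endpoint, because rats cannot vomit. Human volunteers under sustained motion can pass from mild nausea to vomiting within seconds, so their sessions need an earlier stop or preparations for vomiting. That reason does not apply to these animals.
2. Watch throughout, and halt at the distress score or the time limit, since rats can still suffer from motion.
3. Clean holders as usual, because urine and droppings leave odours that can affect the next animal.
4. Weigh food and kaolin as scheduled, since eating clay is an indirect sign of malaise.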